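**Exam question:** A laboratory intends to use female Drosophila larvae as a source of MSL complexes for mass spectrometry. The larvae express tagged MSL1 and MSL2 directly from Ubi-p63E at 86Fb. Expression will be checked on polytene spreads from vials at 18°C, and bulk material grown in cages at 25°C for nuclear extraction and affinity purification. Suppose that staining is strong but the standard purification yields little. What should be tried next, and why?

**Model answer:** The material used to approve the source is grown differently from the material actually processed. A pilot predicts yield only if the change of conditions leaves the starting amount alone. Otherwise, protein that was never present can look like protein lost during handling.

Here the spreads are the pilot and the cages are the production run. If cage larvae contain less MSL protein, the staining will have raised false hopes, and the laboratory could spend weeks adjusting buffers and beads that work properly.

One might dismiss this because GAL4/UAS generally gives more protein in the warm. These Ubi-p63E transgenes behave the other way: females contain more MSL1 and MSL2 at 18°C than at 25°C. This is an empirical fact, and whether transcription, translation or stability is responsible is unknown. Its size is also uncertain, so it may account for only part of the shortfall.

The next step is to blot unfractionated female larvae of the same stage from each temperature, probing for both proteins. Signals should be corrected for loading and read against a twofold dilution series, across independent batches. If the cool larvae are substantially richer, the laboratory should try a small purification from an 18°C cage, bearing in mind that greater overexpression may alter which partners are recovered. If the ratio is near one, it should look for losses in the pellet, flow-through and washes.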